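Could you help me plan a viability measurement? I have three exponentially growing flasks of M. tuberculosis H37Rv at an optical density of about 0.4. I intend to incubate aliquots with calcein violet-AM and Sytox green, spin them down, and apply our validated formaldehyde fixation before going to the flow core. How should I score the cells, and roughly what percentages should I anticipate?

Fit the live gate's Sytox boundary around the whole live population in a dual-stained, untreated aliquot, and anticipate roughly 90–95% calcein-only with 0–5% Sytox-only. Take the calcein cutoff from unstained cells, but avoid their Sytox cutoff, which can exclude healthy bacteria carrying background fluorescence.

Make no deduction for loading or fixation, since neither causes large losses. A reading of 60–70% suggests a tight gate or an older culture becoming double-positive, so investigate both. The benchmark rests on one laboratory's chemostat-derived H37Rv, so check that it holds across your three flasks.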